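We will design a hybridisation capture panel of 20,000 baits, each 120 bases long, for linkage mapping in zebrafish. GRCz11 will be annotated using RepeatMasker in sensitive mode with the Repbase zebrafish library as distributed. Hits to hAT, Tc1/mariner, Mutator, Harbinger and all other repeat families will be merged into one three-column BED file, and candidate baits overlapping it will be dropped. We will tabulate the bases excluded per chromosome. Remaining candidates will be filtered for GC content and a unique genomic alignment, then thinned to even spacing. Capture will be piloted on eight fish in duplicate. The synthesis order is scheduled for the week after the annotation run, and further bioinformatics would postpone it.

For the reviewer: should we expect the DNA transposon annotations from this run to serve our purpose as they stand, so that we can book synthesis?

The annotation has one job in this design, which is to mark sequence where baits should not go. DNA transposon labels can be unreliable, particularly for short non-autonomous elements with no transposase to classify them by. Here, however, every hit is reduced to a chromosome, start and end. An element wrongly called hAT instead of Harbinger excludes exactly the same bases, and the table of excluded bases per chromosome is equally unaffected.

Missed repeats matter more, because the unmasked sequence will contain some transposon copies alongside the single-copy DNA. That would be a serious concern with a library borrowed from a distant species, but zebrafish repeats are well represented in Repbase, and the search is being run in sensitive mode. The copies that escape also face a second filter. Young families absent from the library should have similar copies elsewhere and fail the unique alignment requirement. Old, decayed copies may pass, but the divergence that hides them also makes them more likely to behave as unique sequence during capture.

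Some baits could pass both filters and still capture several loci, for example where repeats are collapsed in GRCz11 or differ in the mapping strain. I would expect these to be a small minority, and reclassifying transposons would not find them. The duplicate pilot on eight fish is suited to exposing them through excess depth or inconsistent genotypes. Although it follows synthesis, losing a modest number of markers would do little harm.

Excessive masking is also unlikely to threaten the map. Roughly half the zebrafish genome is repetitive, but that leaves ample room for 2.4 megabases of baits. The panel would average about one bait per 70 kilobases, much finer than an ordinary cross can resolve, so it can tolerate local gaps and uninformative sites.

I am confident that the annotations can be expected to serve this purpose as they stand. Further curation would delay the order with little prospect of improving the linkage map, and I recommend booking synthesis as scheduled.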